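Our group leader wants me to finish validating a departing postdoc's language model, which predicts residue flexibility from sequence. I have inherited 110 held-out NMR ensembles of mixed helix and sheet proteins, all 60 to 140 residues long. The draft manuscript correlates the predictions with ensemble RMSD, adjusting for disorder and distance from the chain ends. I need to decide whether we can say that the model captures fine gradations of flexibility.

What would a pure loop detector do here? It would pass, because ordered internal loops usually vary more than helices and strands. Even established disorder and B-factor predictors can fail to improve on that pattern, so I need it as my opponent.

I'll code PSIPRED calls as helix 1, strand 2 and coil 3, keeping the opponent sequence-only. For targets, I'll superpose sliding ten-residue windows and average each residue's RMSD across its windows. Each protein then gets Spearman correlations, with tied ranks averaged, for our model, the rule, a disorder predictor and DynaMine's 1−S².

Our claim will hang on the paired differences, ρ(model) − ρ(rule). I want a positive median difference backed by a Wilcoxon signed-rank test.

The draft also needs a realistic scale. I'll score CABSflex from one conformer per protein, expecting only around 0.7 despite its knowing the structure, and count how often we reach 0.6 and 0.7. Strongly negative proteins get checked for disulfides and cofactors. Even if we win, I'll claim only better ranking of ensemble variability, which partly reflects sparse restraints.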